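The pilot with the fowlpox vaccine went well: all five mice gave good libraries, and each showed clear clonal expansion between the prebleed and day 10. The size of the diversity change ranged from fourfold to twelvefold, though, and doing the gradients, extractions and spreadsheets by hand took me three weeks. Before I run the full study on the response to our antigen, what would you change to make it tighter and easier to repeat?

The main change I'd make is to add an empty fowlpox group, since vector alone might reduce diversity as much as your vaccine does. Your spread isn't surprising for five mice.

1. Match production, dose, route and schedule, and sequence both groups at both bleeds. Compare per-mouse log fold changes in diversity between groups. Similar drops needn't mean your antigen failed: V/J usage and the summed frequency of clones above 1% may separate groups better.
2. Identify your antigen's clones by sorting peptide-stimulated or tetramer-positive splenocytes at harvest.
3. Replace gradients with fixed blood volumes frozen in RNA stabilizer, then extract in plates or outsource. Check yield on a few samples first.
4. Use equal RNA inputs and UMIs, keeping each mouse's samples together and mixing groups across batches.
5. Replace spreadsheets with scripted MiXCR and immunarch analysis, downsampling to equal UMI counts.
6. Plan roughly eight to ten mice per group, refining that from the pilot's variance.

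Reanalyze the pilot at equal depth first, as some spread may disappear.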